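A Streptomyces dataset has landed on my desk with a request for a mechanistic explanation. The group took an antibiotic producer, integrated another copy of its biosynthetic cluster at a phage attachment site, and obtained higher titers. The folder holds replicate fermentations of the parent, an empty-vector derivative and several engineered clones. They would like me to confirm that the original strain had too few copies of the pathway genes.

I should ask for a strain with the native cluster deleted and one copy at the attachment site before confirming anything. The engineered clones gained a copy and a new chromosomal context together, and nothing in this folder separates the two. Relocation alone can raise titer severalfold, as much as having both copies, or merely restore the parental level.

The deletion should abolish production and, where feasible, remove every gene on the construct. We should put the same parent-derived construct into both backgrounds, verify copy number and location, and ferment independent clones together with the controls.

I will then split the gain. Relocated titer minus empty-vector titer measures the move, while two-copy titer minus relocated titer measures what the native copy adds. A gain confined to the second difference supports dosage. A gain confined to the first means relocation suffices, although precursors might be capping output. Gains in both suggest a shared cause.

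Support for position effects in native producers is slim and varies between labs, which is why this background needs its own check.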